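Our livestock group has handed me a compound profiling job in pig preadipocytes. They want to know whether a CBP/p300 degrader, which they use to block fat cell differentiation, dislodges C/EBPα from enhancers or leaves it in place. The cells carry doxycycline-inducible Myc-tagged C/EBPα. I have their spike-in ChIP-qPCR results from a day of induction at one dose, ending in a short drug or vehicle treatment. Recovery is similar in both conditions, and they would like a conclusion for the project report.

These numbers come from DNA crosslinked to tagged protein, so until sites fill up, recovery scales roughly as nuclear protein times binding per molecule. Similar recovery could mean that nothing changed. It could also mean twice the protein binding half as well. I have to take that seriously, because a few hours without CBP/p300 can raise the output of a doxycycline-controlled transgene. Neither a spike-in nor proof of degradation separates those explanations.

Support for that rise is confined to one cell line, and concealment of weaker binding is reasoned rather than directly shown. I need to look in these pig cells.

First, I'll repeat their schedule to the hour and quantify the Myc tag in nuclear extracts, keeping the immunoblot within its linear range. Equal levels would spare me any dose changes.

Second, if levels are unequal, I'll fix the vehicle dose, preferably where C/EBPα resembles its natural level in differentiating cells, and try a range of doxycycline doses with the degrader. I'll take the one giving the same band intensity. This is the decisive step. I can't borrow a dose reduction from another line, and saturation or cooperativity makes arithmetic correction untrustworthy.

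Third, I'll run ChIP using that pair of doses, with part of each harvest set aside to verify equal C/EBPα and loss of CBP/p300.

Fourth, I'll make sure the primer panel covers enhancers that were loaded with p300 before induction as well as bound sites that had little, and compare signal within each group.

Fifth, I'll cross-check with a catalytic inhibitor such as A-485, measuring abundance afresh.

If recovery falls at matched protein, the compound does weaken occupancy. If it holds, C/EBPα largely stays put without CBP/p300 for that period. Today's report can state only that one shared doxycycline dose gave similar signal.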